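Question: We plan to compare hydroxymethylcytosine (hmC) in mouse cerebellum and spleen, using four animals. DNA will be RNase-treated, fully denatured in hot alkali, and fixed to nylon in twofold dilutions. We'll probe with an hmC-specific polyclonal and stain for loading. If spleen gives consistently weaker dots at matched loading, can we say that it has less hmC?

Best answer: Whenever a single reagent reports a total, ask whether some of the target could be present in a guise that it ignores. An enzyme used to detect terminal galactose, for instance, misses that sugar when it caps another galactose in zebrafish egg glycans.

For hmC, the concern is its partner across the helix. A polyclonal can bind hmC facing methylcytosine or another hmC, yet barely bind it facing plain cytosine, and a clean methylation-only control won't reveal this. Different pairings could then pass for different amounts.

However, that preference requires a duplex. Your alkali step separates the strands before they are fixed, so the antibody never encounters those pairings.

So yes, read the blot normally. Compare dilutions within the unsaturated range, normalise to the loading stain, and report that spleen has less hmC.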